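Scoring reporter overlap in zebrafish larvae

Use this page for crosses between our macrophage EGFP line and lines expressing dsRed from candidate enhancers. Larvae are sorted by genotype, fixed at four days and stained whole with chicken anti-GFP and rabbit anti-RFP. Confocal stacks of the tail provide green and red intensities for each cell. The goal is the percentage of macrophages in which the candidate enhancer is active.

An immediate count could assign an enhancer to nearly every macrophage when it is active in none. Certain rabbit anti-RFP antibodies detect EGFP as well, making the macrophage label itself appear red.

1. Keep siblings carrying only EGFP and only dsRed. The EGFP-only larvae matter most, because any red in their macrophages must be false.
2. Fix, stain and image these siblings exactly like the double carriers, including both primaries. A secondary-only control cannot reveal what a primary binds.
3. Plot red against green intensity for EGFP-only macrophages, including the brightest, because unwanted binding can increase with EGFP abundance. Red-only cells elsewhere in a double carrier do not replace this check. They establish only that dsRed does not appear green.
4. If control macrophages are red, stain more siblings without anti-RFP. Disappearance points to that antibody. Remaining signal points to secondary binding, bleed-through or autofluorescence.
5. Replace an offending antibody and rerun the controls. Alternatively, score native dsRed in larvae never exposed to anti-RFP, which may miss weak enhancers. Use a far-red secondary if you want antibody and native signals together, since a red dye overlaps dsRed emission.
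6. Set thresholds on the siblings and then count. EGFP-only macrophages should be red-negative, and dsRed-only cells should still be found.
7. To assess older counts, calculate p = (f − c)/(1 − c). Here p is the true overlap, f is the observed red fraction of green cells, and c is that fraction in matched EGFP-only controls. This assumes similar EGFP levels and complete dsRed detection. Restain if c is near one, because the estimate becomes unstable.

This precaution rests on limited evidence from cell culture, and its importance in whole larvae is unknown. An antibody already validated under these conditions needs no further testing.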